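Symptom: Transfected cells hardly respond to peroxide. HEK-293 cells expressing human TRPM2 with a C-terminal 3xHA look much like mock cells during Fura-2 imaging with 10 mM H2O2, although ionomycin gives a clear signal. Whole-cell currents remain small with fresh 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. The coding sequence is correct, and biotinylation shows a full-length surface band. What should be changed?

Shorten the tag. Triple HA at this position nearly eliminates peroxide responses and strongly suppresses ADP-ribose currents while allowing surface delivery, so improving transfection will not address the cause.

Insert a stop codon directly after the first HA repeat and confirm it by sequencing. Expect function to return in large part. Full recovery is unproven, so repeat imaging and recordings beside untagged and mock controls, comparing peak current divided by capacitance under matched pipette conditions. If the HA band becomes faint, load more protein and keep the single copy.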